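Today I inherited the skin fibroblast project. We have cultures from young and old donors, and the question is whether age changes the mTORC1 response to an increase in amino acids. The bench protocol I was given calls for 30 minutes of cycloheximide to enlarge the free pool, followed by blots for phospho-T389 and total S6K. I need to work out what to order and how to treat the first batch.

What else changes when I stop translation? Unstable proteins run down, and NPRL2, part of the GATOR1 brake on mTORC1, is a candidate. Taking a 15-minute half-life, 2^(−30/15) leaves a quarter at harvest. That figure applies to overexpressed, tagged protein, so I cannot assume it for fibroblasts or use it as a correction. But I could easily mistake an age difference in protein turnover for one in sensing.

I will therefore add amino acids directly, which means ordering dialyzed serum and medium without amino acids. Each culture gets 50 minutes of starvation, then 10 minutes with a warm, neutral mixture at normal concentrations, glutamine included. Serum and glucose stay fixed. I will compare each donor's phospho-T389/total S6K with that donor's mock-treated starved well.

If we keep a cycloheximide arm, I need an NPRL2 antibody verified by knockdown. I would measure NPRL2, amino acids and phosphorylation at 0, 5, 10, 15 and 30 minutes, with vehicle controls. Unless the latter two rise before NPRL2 drops, I can only call it an effect of blocking translation.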